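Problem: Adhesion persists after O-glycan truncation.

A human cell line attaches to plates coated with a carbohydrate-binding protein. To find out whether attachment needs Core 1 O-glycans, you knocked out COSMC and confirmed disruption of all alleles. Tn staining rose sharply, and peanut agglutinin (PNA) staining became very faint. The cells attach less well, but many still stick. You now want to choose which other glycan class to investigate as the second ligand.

Faint PNA staining in a COSMC knockout can represent surviving Core 1. COSMC2, long taken for a pseudogene, seems to give the synthase C1GALT1 a little chaperone support. The remaining adhesion therefore does not yet demonstrate a second ligand.

Before screening other glycan classes, knock out C1GALT1 in the parental line. Treat samples of all three lines with neuraminidase and compare PNA binding by flow cytometry, including no-lectin and sugar-competition controls. Calculate residual binding as (COSMC knockout − C1GALT1 knockout) / (parent − C1GALT1 knockout). Check for a bright subpopulation, which would suggest unedited cells.

Then repeat the original adhesion assay with all three lines. If removing the synthase eliminates attachment, residual Core 1 or glycans built on it probably explain the sticking. If attachment persists, searching for another ligand is justified. To test the backup itself, delete COSMC2 in the COSMC knockout with gene-specific guides and primers, and look for loss of the faint staining.

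Support for this compensation comes from lectin staining, so it may not hold in your line, and the carrier proteins are unknown.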